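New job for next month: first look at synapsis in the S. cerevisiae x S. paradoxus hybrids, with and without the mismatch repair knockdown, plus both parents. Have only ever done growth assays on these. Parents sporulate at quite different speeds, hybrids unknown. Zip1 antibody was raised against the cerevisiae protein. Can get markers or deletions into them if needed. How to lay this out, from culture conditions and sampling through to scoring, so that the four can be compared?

I'd delete NDT80 in all four, so that cells accumulate in prophase whatever their speed, and compare time courses and plateaus. Delete it in the haploids of both species, then mate fresh hybrids. Keep NDT80 versions for a pilot of divisions and asci, and to check that the arrest isn't hiding a delay.

Grow everything in YPD, then YPA until mostly unbudded, and transfer to 1% potassium acetate with supplements at an OD600 of about 2. Shake hard in flasks a tenth full. Use one temperature throughout, with 25°C a sensible start because paradoxus tolerates heat less well. Sample at 0, 4, 8, 12, 24 and 36 h, adjusting after the pilot, with three independent cultures.

Test the Zip1 antibody on paradoxus spreads first. It will probably cross-react, but weak staining would mimic poor synapsis. If it fails, use the same internal GFP tag in both species' Zip1. Optimise spheroplasting separately for each strain.

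Co-stain an axis protein, such as tagged Rec8, so that only meiotic nuclei count. Score 100 per sample blind as dotty, partial or full Zip1, recording polycomplexes separately and tracing lengths in a subset. Zip1 can join nonhomologous chromosomes, so add a lacO spot on both homologs if you want to claim pairing. Confirm the knockdown's effect by spore viability in the NDT80 hybrids.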